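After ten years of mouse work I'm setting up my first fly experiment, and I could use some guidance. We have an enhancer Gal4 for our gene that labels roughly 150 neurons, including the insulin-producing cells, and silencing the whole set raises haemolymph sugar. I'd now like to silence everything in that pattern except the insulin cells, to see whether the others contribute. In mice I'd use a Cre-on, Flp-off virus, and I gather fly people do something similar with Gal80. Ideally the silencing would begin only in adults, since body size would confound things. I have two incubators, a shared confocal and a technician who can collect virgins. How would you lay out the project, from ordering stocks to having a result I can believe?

I'd combine your Gal4 with UAS-Kir2.1-GFP for silencing, Ilp2-Gal80 to spare the insulin cells, and temperature-sensitive tub-Gal80ts for adult onset. Unlike recombination, Gal80 repression depends on dose and can be partial, so proving that the insulin cells are spared is the key step. Allow five to six months.

1. Order those stocks, plus Ilp2-Gal4, a nuclear UAS-GFP and balancers, from Bloomington or the originating labs. Check chromosomes on FlyBase and request an Ilp2 antibody.

2. Test the subtraction first. Stain about ten brains for GFP and Ilp2, with and without Ilp2-Gal80. All of the roughly 14 insulin cells should go dark while the others remain. Check the gut and fat body for driver expression too.

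3. Build two parental stocks in a common background, for example Gal4 with Ilp2-Gal80, and Kir2.1 with tub-Gal80ts. Have a fly colleague check the scheme.

4. Cross about ten virgins to five males and rear at 18°C, which takes around three weeks. Move half of the three- to five-day-old adults to 30°C for about five days. Repeat the staining in this final genotype, expecting no GFP at 18°C.

5. Run the subtraction alongside whole-pattern silencing, Ilp2-Gal4 silencing and each parent crossed to the background strain, at both temperatures, since heat alters metabolism. First confirm that adult-only silencing of the whole pattern still raises sugar.

6. Measure glucose and trehalose in six to eight haemolymph pools of 20 to 40 flies, across three independent crosses. Match sex, diet, crowding and time of day, and weigh the flies.

If sugar stays high with the insulin cells demonstrably spared, the other neurons contribute, although they may act through insulin release. If it normalises, silencing them alone is insufficient.

Should Ilp2-Gal80 prove too weak, use two copies or Ilp2-LexA driving LexAop-Gal80. The promoter of a co-expressed gene such as Ilp3 or Ilp5 might also supply more Gal80, so if you can get such a line, test it as in step 2. If heat swamps the phenotype, replace Kir2.1 and Gal80ts with GtACR1, using retinal food and green light in adults.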